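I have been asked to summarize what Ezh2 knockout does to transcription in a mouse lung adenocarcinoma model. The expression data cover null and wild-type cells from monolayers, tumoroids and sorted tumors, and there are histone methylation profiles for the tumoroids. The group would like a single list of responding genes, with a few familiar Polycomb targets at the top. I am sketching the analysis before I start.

A quick pooled list could advertise Hox activation that belongs only to monolayers, while cancelling responses that run in opposite directions between systems. I need a separate null versus wild-type contrast for each.

I expect Hox genes to be unexpressed in tumoroids and tumors, which I will check in unfiltered counts. That would fit a successful knockout, since null tumoroids hold on to H3K27me3 at those promoters. My headline candidates will be genes induced in both tumoroids and tumors whose tumoroid peaks at least halve, probably tissue-lineage genes like Foxp2.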